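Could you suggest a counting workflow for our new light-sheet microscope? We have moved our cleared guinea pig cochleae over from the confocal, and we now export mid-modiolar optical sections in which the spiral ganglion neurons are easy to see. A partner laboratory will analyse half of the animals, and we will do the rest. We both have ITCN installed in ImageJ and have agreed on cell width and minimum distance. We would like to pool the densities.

Agree on the plug-in's source too, because matching those two settings does not make your counts comparable. Both sites should run UC Santa Barbara's ITCN with the threshold at 0.1. A copy without that field, reportedly what the ImageJ website supplies, should be assumed to use 0.0 and may read around 60% high. Multiplying such counts by 0.63 is only a tentative conversion for confocal images. For your new optics, hand-count some identical areas blind in every turn, and scale by the manual total over the automated total before pooling.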